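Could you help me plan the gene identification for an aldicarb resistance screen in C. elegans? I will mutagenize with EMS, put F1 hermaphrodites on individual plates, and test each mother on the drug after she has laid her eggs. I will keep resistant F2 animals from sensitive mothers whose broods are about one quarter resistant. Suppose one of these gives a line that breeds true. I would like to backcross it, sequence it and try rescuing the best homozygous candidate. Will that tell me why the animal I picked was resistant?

Yes, that plan suits this screen. Filtering for homozygous variants is misleading when the selected animal is an F1, whose new mutations are all heterozygous. Two recessive mutations in different genes can act together in such an animal and pass for one dominant allele. Your F1 mothers, however, are sensitive. Each carries her whole set of new mutations in heterozygous form, so that combination does not give resistance. It appears in a quarter of her offspring, as expected when a recessive allele becomes homozygous.

1. Establish the line from a single resistant F2 and freeze it as usual.

2. Cross it to males of the unmutagenized parent strain. Let the cross progeny self, and recover resistant animals in the next generation at the screening dose. Repeat for three or four rounds to remove most unlinked EMS mutations.

3. From the last cross, establish about twenty independent resistant lines and pool them for DNA. The causal allele will be shared by all of them, while remaining unlinked mutations will segregate.

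4. Sequence the pool and the parent strain to about 30-fold coverage. Subtract the parent's variants and keep the homozygous calls. Look for a cluster of typical EMS changes, G to A or C to T, which marks the linked region.

5. Rank the variants in that region. Put premature stops, splice-site changes and substitutions at conserved residues first, particularly in genes involved in synaptic transmission.

6. Introduce a wild-type copy of the best candidate with a visible marker. Compare transgenic animals with their nontransgenic siblings on aldicarb, using two or three independent transgenic lines.

Expect the right gene to restore sensitivity in the transgenic animals. Report that gene as the cause of resistance in both the line and the F2 you picked.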